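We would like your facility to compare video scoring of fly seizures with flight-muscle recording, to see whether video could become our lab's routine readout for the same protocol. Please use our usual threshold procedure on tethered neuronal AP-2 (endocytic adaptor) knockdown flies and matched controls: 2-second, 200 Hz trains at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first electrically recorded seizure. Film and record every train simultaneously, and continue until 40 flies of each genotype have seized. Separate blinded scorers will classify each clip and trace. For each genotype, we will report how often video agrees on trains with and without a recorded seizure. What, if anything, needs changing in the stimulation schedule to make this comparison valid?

Your comparison asks whether visible movement gives the same verdict as flight-muscle electrical activity on each train. The two could disagree. Stimulus-driven thrashing might look like a seizure, while impaired vesicle recycling in the knockdown might weaken movement after a 200 Hz train despite a recorded discharge. Transmission failure could also hide a central seizure from both methods, but that limit already applies to your present readout, and you are asking only whether video can replace it. Simultaneous recording, reported by genotype, will expose the disagreements that matter.

Stopping at the first seizure means that each fly's positive train comes last and at its highest voltage, and earlier trains may leave some fatigue despite the five-minute rest. However, both methods see the same history, and it is the history flies will have in routine use. Randomising voltages or continuing after a seizure would test conditions you do not intend to use. Where video misses a seizure, you will not learn at what higher voltage it would have called one, but the miss itself is counted, which is all your agreement measure needs. The order could, though, give the answer away to a scorer who views a fly's clips in sequence.

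You will have 40 seizure trains per genotype, so 90% agreement would carry a 95% interval of roughly 77 to 96%. Seizure-free trains come from the lower steps and from flies that never seize. A very susceptible genotype would supply fewer, making that estimate less precise, but it would also offer fewer opportunities for false calls in routine use. Reporting the two kinds of train separately stops easy negatives from concealing missed seizures.

Nothing in the stimulation schedule needs changing. We would run it as written, with the blinding including shuffled, individually coded clips and traces so that their position gives no clue.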